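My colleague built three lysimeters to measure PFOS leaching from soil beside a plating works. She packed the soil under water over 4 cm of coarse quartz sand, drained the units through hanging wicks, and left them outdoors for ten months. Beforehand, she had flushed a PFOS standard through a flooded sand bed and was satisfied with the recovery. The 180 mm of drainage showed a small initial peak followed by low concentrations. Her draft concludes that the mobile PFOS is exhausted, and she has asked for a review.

Compare the drainage collected with the drainage needed to carry PFOS through the sand. Once sand drains, its air-water interfaces can delay PFOS by about 65 mm per centimetre. This bed may need 260 mm, so the main breakthrough may still lie ahead. The draft's conclusion needs the following work.

1. Estimate the bed's operating water content θ from its retention curve, the flow rate and the wick suction.
2. Calculate interfacial area as A = (ρg/γ)∫h dθ, from θ to saturation. Here h is suction head, ρ is water density, g is gravity and γ is surface tension. Expect about 43 cm⁻¹ for coarse sand at 19% saturation.
3. Calculate breakthrough drainage as D = L(θ + KA), with thickness L = 4 cm. Below about 1 mg/L, start with an interfacial partition coefficient K of 0.15 cm. The supporting evidence is limited, so also try 0.03 and 0.6 cm. The resulting span, roughly 55 to 1,000 mm, lies well above a sensible target of 18 mm, a tenth of her drainage.
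4. Repeat the recovery test with PFOS and bromide at realistic unsaturated flow. Flooding removed the very interfaces that needed testing.
5. Dismantle one unit and extract its sand together with the pore water. Balance soil, sand and leachate, counting PFOS in the sand as released from the soil. This is the most direct check of her conclusion.
6. Run the other units longer and model the bed's retention explicitly.

The initial peak does not establish exhaustion. After saturated packing, a little PFOS can escape early, possibly on colloids or before interfaces can capture it.

For new units, she should avoid saturated packing and rest the soil on fine stainless mesh over a perforated plate, adding minimal coarse gravel only if essential. That arrangement is unproven and needs the same unsaturated test.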